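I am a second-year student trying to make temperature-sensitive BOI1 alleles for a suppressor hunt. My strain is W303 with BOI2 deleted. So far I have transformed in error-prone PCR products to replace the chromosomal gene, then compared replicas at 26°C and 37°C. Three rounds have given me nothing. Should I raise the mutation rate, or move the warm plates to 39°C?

Rescreen at 35°C, using a plasmid library. Full-length boi1 mutants can fail at 35°C yet grow at 37°C, perhaps because heat raises PI(4,5)P2 and props up a weakened PH domain, so 39°C may not help. Such alleles have come from centromeric plasmids, whereas integration has failed.

Delete chromosomal BOI1 under cover of a wild-type URA3 plasmid, introduce your centromeric library, and counterselect on 5-FOA at 26°C. Replicate to measured 26°C, 35°C and 37°C shelves for two days. Keep colonies that fail at 35°C, retest them, and select suppressors there too.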